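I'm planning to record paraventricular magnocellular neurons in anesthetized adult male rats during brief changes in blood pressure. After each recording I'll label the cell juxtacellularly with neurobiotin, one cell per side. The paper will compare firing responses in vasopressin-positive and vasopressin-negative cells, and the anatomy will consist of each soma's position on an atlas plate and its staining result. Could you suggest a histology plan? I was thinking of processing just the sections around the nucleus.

The usual approach is to examine the sections around the soma, and its weakness is that they show too little of each process to classify it. That matters when someone counts axons or measures dendrites, since vasopressin magnocellular neurons can have several axon-like processes. Your anatomical results are the position and peptide content of the cell body, and neither depends on what the processes are. Processing the local sections is the right plan.

1. At the end of each recording, note the side, electrode coordinates and depth, so that the labeled cell can be matched to its spike file.

2. Perfuse with saline followed by buffered 4% paraformaldehyde. Postfix the brain and nick one side of the block to preserve its orientation.

3. Cut serial 70 μm coronal sections through the paraventricular nucleus, keeping them in order.

4. Incubate these sections in fluorescent streptavidin at 1:1000 in buffer containing detergent. Wash them and locate the filled soma on each side.

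5. Block the sections containing the somata and apply a vasopressin antibody at its established working dilution. Use a secondary antibody whose fluorophore is well separated from that of the streptavidin.

6. Acquire the two channels sequentially in thin confocal planes through each cell body. Score the cell as positive when vasopressin signal lies within its filled cytoplasm. Score it as negative when it lacks signal while neighbors at the same depth are stained. Have this done by someone who has not seen the firing responses.

7. Take a low-power image showing the soma, third ventricle and fornix, and use those landmarks to place the cell on the matching atlas plate.

Enter one row per recorded neuron with its location, vasopressin status and change in firing, and go ahead with the comparison between the two groups.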